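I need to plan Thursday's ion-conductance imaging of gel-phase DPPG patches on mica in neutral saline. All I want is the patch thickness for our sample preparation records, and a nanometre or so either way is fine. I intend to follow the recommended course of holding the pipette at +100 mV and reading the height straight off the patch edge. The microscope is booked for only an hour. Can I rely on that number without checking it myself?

Most people would try to improve it by scanning at −100 mV too and averaging. That would make my answer worse. Apparent height depends on bias because lipid and mica differ in charge, and the two readings do not sit symmetrically around the thickness. A DPPG bilayer of about 5 nm would average near 3 nm, while DPTAP or DPPE would average near 9 nm. The likely explanation is that the pipette's standoff is greatest near zero surface charge and shrinks for either sign.

The uncorrected +100 mV reading, however, comes within about 1 nm for all three lipids on mica. My sample is covered and my tolerance fits, so I can rely on it, provided I match the conditions.

1. I will use 150 mM NaCl at pH 7 and a pipette of about 15 nm inner radius.
2. I will select DC mode with a 99% setpoint.
3. I will confirm that +100 mV means the pipette is positive relative to the bath.
4. I will scan an edge, level the image on the mica, and subtract the mica height from that of the flat patch interior.

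A different lipid, substrate, salt or scan mode would call for a check first. I would image one edge at +100, −100 and again +100 mV, waiting 2–5 minutes after each switch. A reversible change at the substrate step, with any stacked step unchanged, would indicate the charge artifact. Failure to return would suggest drift or sample change, and agreement could still mean that both readings were low.

For better accuracy, I would measure a step between stacked layers of the same lipid, or use atomic force microscopy in the same buffer at about 100 pN and compare with the expected molecular height.

Thursday's job needs neither. I will scan at +100 mV and record the thickness as good to about 1 nm.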